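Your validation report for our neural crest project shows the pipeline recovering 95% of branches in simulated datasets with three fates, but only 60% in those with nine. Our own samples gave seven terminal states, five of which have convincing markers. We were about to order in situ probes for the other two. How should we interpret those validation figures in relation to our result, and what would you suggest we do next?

I'd hold the probe order for a few days while you check those two states. The figures show that the pipeline misses more branches in complex simulated trees, so you could have more fates than it found. They don't tell you how often a reported branch is false, and they don't mean your two have a 60% chance of being real. Your five marker-supported states stand on their own evidence.

The missing number is the false branch rate. That needs the simulations rescored for reported tips matching no true fate, ideally adding five-fate and seven-fate datasets with your cell numbers and depth. If five true fates often come back as seven, be sceptical of the extra two.

The 60% could also partly reflect the simulator. Some, such as Splatter's paths mode, let branches fold back towards earlier ones as fates are added, making them hard to recover. Before relying on either rate, we should check whether cells on nonadjacent simulated branches are often nearest neighbours, and if so, repeat with well-separated trees from another simulator.

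Meanwhile, I'd check the following in your data:

1. See whether they are intermediates or subdivisions of the other five. Neural crest progenitors and Schwann cell precursors can look terminal when their descendants weren't sampled. Persistent Sox10 and Foxd3 with no distinct programme would fit that, although glia also retain these.

2. Look for technical explanations, including cell cycle, low counts, high mitochondrial content, doublets and dissociation genes such as Fos and Jun. Each state should appear in several independent samples of the relevant stage.

3. Rerun on about 20 subsamples of 80% of the cells, varying neighbours and resolution, and try a second method such as CellRank or Palantir. Recovery in roughly 80% of runs would be encouraging.

4. Compare each state with its nearest neighbour, looking for two or three well-expressed genes that distinguish it across replicates. Check a matching atlas for neural tube, placodal or mesodermal contamination.

If a state passes, order probes for those genes, plus a crest marker or lineage label and one established state as a positive control. If it fails, report it as unresolved. In situs can establish that a population exists and where, but calling it terminal needs later stages or lineage tracing.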